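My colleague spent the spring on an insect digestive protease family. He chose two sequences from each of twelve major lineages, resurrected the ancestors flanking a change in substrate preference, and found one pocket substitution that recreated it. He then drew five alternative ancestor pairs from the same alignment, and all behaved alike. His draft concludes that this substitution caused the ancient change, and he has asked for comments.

Two sequences per lineage leave room for separate, later gains to be reconstructed as one ancient substitution. The alternative ancestors inherit that sampling, and their matching phenotypes cannot date anything. He should sample each lineage densely, including early-diverging members and close outgroups, then rebuild the tree and ancestors. If early branches lack the residue while separate nested clades carry it, he should suspect convergence and test the revised candidates. For now, the draft should read, "This substitution is sufficient in the reconstructed background, and its timing depends on current sampling."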